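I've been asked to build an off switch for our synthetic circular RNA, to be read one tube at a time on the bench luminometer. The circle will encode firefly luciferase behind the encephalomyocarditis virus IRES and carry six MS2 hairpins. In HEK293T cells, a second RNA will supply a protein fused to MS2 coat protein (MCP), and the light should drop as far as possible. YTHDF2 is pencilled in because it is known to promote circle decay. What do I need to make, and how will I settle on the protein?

I should put CNOT7 and DCP1A at the top of my list and let measurements on our circle decide. Going by their usual jobs, deadenylation and decapping, I would cross both off, since a circle has no tail or cap. Yet either one, when tethered, cuts a synthetic circle's luciferase output by over 90% in cultured human cells. YTHDF2 stays in the comparison. It takes roughly 40% off plasmid-derived circles, a different format that cannot tell me its rank here.

This is a workable route:

1. I will transcribe firefly RNA with and without hairpins, plus a hairpin-free Renilla reference, all with our IRES, and circularize them using permuted group I introns.
2. I will heat 20 µg of each in 86 µl water at 65 °C for 3 minutes and chill it. Digestion takes 20 U RNase R for 15 minutes at 37 °C, then another 10 U for 15 minutes, followed by purification.
3. I will make CNOT7, DCP1A, YTHDF2 and Flag fusions to MCP as capped, tailed mRNAs containing 5-methylcytidine and pseudouridine. Flag is my baseline. The catalytically dead CNOT7 D40A cannot fill that role, as it still represses.
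4. I will seed 20,000 cells per well in a 96-well plate and, 24 hours later, transfect 100 ng of effector, target and reference at 6:1:1.
5. After 48 hours I will lyse the cells and read both luciferases in each tube. Remaining output is that tube's firefly/Renilla ratio divided by the mean Flag-MCP ratio for the same target.

I also need the raw counts. If the hairpin-free circle dims too, I will reduce the dose and look for toxicity. If no fusion works, I will examine fusion expression and hairpin placement. Otherwise, the switch gets whichever protein gives the deepest hairpin-dependent drop.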